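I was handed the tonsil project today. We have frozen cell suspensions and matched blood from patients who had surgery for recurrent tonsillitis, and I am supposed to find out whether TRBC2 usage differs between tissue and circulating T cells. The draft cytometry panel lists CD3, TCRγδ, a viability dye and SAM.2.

Normal αβ T cells almost always carry TRBC1 or TRBC2, so abundant double negatives would warn me of missed cells. SAM.2 can undercount, even after normalization to single positives, so I'll add JOVI.1 for TRBC1. Reports on these reagents conflict, so I'll first check healthy blood for two distinct clusters with only a few percent double negative, trying JX1.1 if necessary. Then I'll count TRBC2+ cells among all αβ T cells.

Could I just count TRBC1 negatives? That requires healthy cells with two clean peaks, and activated tonsil cells may have lost surface receptor.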